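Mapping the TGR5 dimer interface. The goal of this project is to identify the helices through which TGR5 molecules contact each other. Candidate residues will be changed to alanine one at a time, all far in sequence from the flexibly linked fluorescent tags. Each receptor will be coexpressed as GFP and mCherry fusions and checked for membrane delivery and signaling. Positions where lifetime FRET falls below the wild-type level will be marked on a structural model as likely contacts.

1. Pair every cotransfection with the same GFP construct expressed alone, in the same session. The Y111A fusion has a donor-only lifetime several tenths of a nanosecond above wild type, which might stem from the alanine itself. Against a wild-type reference, an offset that large can make an intact dimer look broken and put a false contact on the map.

2. Include mutants that pass the delivery and signaling checks, because Y111A passes both.

3. Image the membrane in roughly ten donor-only cells per construct at common settings. A reference can be shared only where baseline differences are much smaller than the FRET loss you intend to score.

4. Obtain E = 1 − τDA/τD from each construct's own amplitude-weighted lifetimes, τDA with mCherry and τD without. For whole-decay fits, supply its own donor-only decay. A mismatched reference can yield perfectly plausible numbers.

5. Collect an emission spectrum wherever the baseline is shifted. Y111A also emits further to the red, and such a change calls for correcting intensity-based measures and rechecking the Förster radius before modeling distances.

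6. Mark a residue as a candidate contact only when its efficiency, calculated this way, is below that of wild type.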